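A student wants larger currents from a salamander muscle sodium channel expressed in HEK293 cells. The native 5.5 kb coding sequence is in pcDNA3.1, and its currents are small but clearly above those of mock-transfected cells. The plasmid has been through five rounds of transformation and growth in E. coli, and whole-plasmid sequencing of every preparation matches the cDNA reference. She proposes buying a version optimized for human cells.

**1. When is routine optimization a poor remedy for a channel construct?**

It can fail when the gene rearranges in E. coli. Such genes may need resynthesis with DNA as different as possible from the original, encoding the same protein.

**2. Does that apply here?**

No. Her plasmid stays intact through repeated growth, so rearrangement does not explain the small currents.

**3. What should she do?**

She should order the ordinary optimized gene, verify it by sequencing as usual, and compare currents. Optimization suits her goal of higher expression, although improvement is not guaranteed.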